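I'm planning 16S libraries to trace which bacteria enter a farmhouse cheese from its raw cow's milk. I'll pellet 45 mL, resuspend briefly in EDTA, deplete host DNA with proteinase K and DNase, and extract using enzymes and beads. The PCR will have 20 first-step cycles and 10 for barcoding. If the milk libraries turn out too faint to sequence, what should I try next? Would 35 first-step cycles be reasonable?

Best answer: Look upstream, where you collect the cells with the bulk of the sample still able to sediment around them. Cleanup that follows compaction has to work on a dense mass, and can fall short even with plenty of reagent. The shortfall may only become visible several steps later.

For you, the mass is clotted casein, and the symptom would be a faint library. Casein carried into host depletion probably obstructs proteinase K. It isn't known whether the result is less DNA, poorer amplification or both, but expect only a quarter to a third of the 16S signal available with earlier treatment. Compensating with 30 or more first-step cycles distorts abundances and reduces diversity, so you could miss organisms that the milk really contributes to the cheese.

Instead, stop the clot from forming by adding EDTA before you centrifuge. Use 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE for 45 mL of milk, then spin at 13,000 × g for 20 minutes at 4 °C. On split samples, qPCR should show a Ct roughly 1.6–2 cycles lower. Keep your cycle numbers, and pool replicate reactions if you still need more product. Because EDTA's effect on community composition is untested, prepare all the milks you intend to compare with early addition.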